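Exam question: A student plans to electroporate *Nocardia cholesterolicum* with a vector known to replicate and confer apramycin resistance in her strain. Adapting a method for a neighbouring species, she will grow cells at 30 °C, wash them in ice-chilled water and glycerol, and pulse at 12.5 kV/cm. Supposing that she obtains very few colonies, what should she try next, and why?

Model answer: An incompatible vector is the obvious fear, but this one already works in her strain. The untested element is a preparation transferred on the strength of relatedness, which does not guarantee that cells remain separate. Once they adhere, outer cells probably screen inner ones from anything supplied from outside.

Chilled washes can clump this particular species severely. Both plasmid contact and electrical exposure probably suffer, so she might blame the field strength for a fault that arose earlier.

She should examine the suspension microscopically and, if it is clumped, change the wash temperature first. Room-temperature washes are associated with less clumping and many more transformants, albeit in one strain and without proof of cause. She should process halves of one culture at the two temperatures, adjust them to equal density, and cool both alike before identical pulses. Over independent cultures, she should compare dispersion and efficiency, calculated as colonies ÷ (micrograms of DNA × fraction plated).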